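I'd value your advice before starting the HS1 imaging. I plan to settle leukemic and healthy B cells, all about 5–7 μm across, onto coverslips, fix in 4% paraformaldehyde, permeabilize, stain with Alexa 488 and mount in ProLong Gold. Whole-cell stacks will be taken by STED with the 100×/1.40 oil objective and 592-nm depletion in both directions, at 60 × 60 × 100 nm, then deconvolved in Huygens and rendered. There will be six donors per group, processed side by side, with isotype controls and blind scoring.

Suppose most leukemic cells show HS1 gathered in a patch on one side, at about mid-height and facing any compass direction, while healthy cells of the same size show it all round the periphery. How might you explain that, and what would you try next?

Let's start with what this imaging works best on: thin, flat cells close to the coverslip, where refractive mismatch has little depth over which to act. Our cells are round, and ProLong Gold neither matches the oil perfectly nor cures without some flattening. We should expect some axial distortion and poorer depletion towards the top.

Could that make the patch? We would need most of the signal to vanish from one side of an optical section while the opposite side, at the same depth, stayed bright. Depth effects mainly change top against bottom, and a misaligned beam would favour a fixed direction. Our patches face every direction, and healthy cells of the same size show complete rims. Distortion may bias volumes, but it won't explain this difference.

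We also usually rely on having plenty of cytoplasm to look at, whereas these cells are mostly nucleus. An off-centre nucleus could leave a pocket that looks enriched. Healthy B cells share that cramped geometry, so we would need a consistent difference in shape between the groups, which is less likely but easily checked.

So I'd read this as real polarisation of HS1 in the leukemic cells, most plausibly reflecting altered Lyn signalling and a polarised actin cortex. Next, let's co-stain F-actin and phospho-HS1 (Y397), adding nuclear and general cytoplasmic markers to confirm enrichment per unit cytoplasm. Then we can test whether dasatinib or latrunculin disperses the patch, and whether B-cell receptor stimulation induces one in healthy cells.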